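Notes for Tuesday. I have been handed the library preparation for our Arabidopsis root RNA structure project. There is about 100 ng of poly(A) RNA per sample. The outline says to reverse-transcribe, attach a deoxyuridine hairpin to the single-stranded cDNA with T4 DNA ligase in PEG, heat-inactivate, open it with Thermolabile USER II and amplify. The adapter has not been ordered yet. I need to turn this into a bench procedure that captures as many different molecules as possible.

What matters is how many ligated molecules reach PCR open. I am tempted to stay in one tube, but USER II opens only around one in ten there after heating. Testing free adapter in ligation buffer would falsely reassure me, since that cuts almost completely. A column first sacrifices about a tenth and should give roughly eightfold more opened template, so I will purify before digesting.

I will order the dU in the paired stem, where it cuts better than in the loop. Each cooled 20 µL ligation gets water to 50 µL, goes through RNA Clean & Concentrator, and comes off in 16 µL water. Then I add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) for 15 minutes at 37°C. A second column removes most adapter fragments, and I will retitrate PCR cycles.

These expectations rest on model oligonucleotides, so I will take a defined-length mimic through everything, including heating. With equal denaturing gel loads, cleaved fraction = 1 − (intact ligated band with enzyme / intact ligated band without).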